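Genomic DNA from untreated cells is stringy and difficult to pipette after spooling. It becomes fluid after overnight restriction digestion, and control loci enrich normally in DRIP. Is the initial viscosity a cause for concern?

No, that viscosity is what you want. Long, intact genomic DNA molecules tangle into a stringy solution, and restriction digestion thins it by shortening them. With your control loci enriching normally, there is no reason to change the prep.

The only practical catch is that viscous DNA samples unevenly, so concentration readings before digestion are unreliable. Measure after digestion and cleanup, and take the input and IP aliquots from the same well-mixed tube.

For easier handling, use wide-bore or cut tips, avoid overdrying the spool, and give it time to rehydrate in TE. Don't vortex or heat it to speed things up, as that can cost you R loops.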